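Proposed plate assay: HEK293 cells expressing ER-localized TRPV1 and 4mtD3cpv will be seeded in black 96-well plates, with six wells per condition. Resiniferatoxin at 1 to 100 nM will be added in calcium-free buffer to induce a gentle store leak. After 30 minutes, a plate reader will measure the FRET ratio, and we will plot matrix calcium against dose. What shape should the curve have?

Comments: This design asks one reading to capture a weak disturbance in a regulated system. Such systems push back, so the displacement can be both slight and temporary. Seeing it takes a probe that responds steeply near the starting value, watched at the right time.

Here ER pumps oppose the leak, and matrix calcium may rise too little to move the ratio. The curve could be flat despite real uptake, or even slope downward, suggesting that the channel only lowers mitochondrial calcium.

The grounds for suspecting this come from H9c2 cells. There, 4mtD3cpv reports ATP but misses the leak, probably in part because its affinity is too low, and 30 minutes of agonist turns an initial rise into a decrease. HEK293 cells expressing the channel could respond more strongly, so establish their behavior before filling plates.

1. Prepare pilot wells with the more sensitive mito-R-GECO1 alongside the FRET wells.
2. Extend the doses to 10 µM, confirming release with an ER sensor.
3. Inject agonist after a baseline, and read every 5 seconds for several minutes, then again at 30 minutes.
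4. Include vehicle wells and a matrix pH check.
5. If only mito-R-GECO1 shows an early rise, and pH is steady, build the curve from its early (F − F₀)/F₀, where F₀ is background-subtracted baseline fluorescence.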